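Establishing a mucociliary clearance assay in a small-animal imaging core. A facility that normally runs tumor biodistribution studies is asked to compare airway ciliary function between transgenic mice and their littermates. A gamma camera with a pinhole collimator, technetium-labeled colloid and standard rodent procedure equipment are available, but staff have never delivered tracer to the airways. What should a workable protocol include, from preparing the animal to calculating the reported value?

I would image a tracheal deposit immediately after euthanasia, while cilia still beat, because breathing can move mucus and mask ciliary failure. With animal and radiation approvals in place, practice with dye first.

1. Plan on 8 to 12 mice per genotype, sex matched, interleaved and blinded, refining numbers after a pilot.
2. Euthanize by ketamine/xylazine overdose, confirm death and proceed immediately, keeping mice horizontal at 37°C.
3. Place radioactive alignment markers, then slowly deposit 150 nL of colloid (about 0.37 MBq) near the carina through a fine cannula.
4. Image within 30 seconds, for 15 minutes. Use a fixed cradle, because pinhole sensitivity changes steeply with distance.
5. Outline the airway, avoiding stomach activity, and correct for background and decay (half-life 6.01 hours).
6. Calculate percent cleared, 100 × (1 − corrected counts/initial counts). Report the initial slope, usually over five minutes, and 100 × transgenic slope/littermate slope.

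Evidence on airflow masking is mixed, so pilot both live and euthanized mice. After euthanasia, littermates should clear near their live rate, and known immotile mutants barely at all. Slow littermates suggest cooling, delay or cannula damage. Define exclusions for failed dosing beforehand.

For total lung clearance, dose separate live mice by oropharyngeal aspiration (25 to 50 µL, 2 to 10 MBq) under brief 2 to 3% isoflurane. Standardize anesthesia and posture, and record breathing rate. Image the right lung immediately, then at 30, 60 and 120 minutes and 6 hours, waking mice between scans. Record the initial central-to-peripheral count ratio, because alveolar deposition mimics poor clearance. A 24-hour scan estimates that slowly cleared fraction. If deposition varies too much, use an aerosol.

Liquid boluses can move without cilia, and clearance also depends on mucus, so confirm the result with high-speed video of excised trachea.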